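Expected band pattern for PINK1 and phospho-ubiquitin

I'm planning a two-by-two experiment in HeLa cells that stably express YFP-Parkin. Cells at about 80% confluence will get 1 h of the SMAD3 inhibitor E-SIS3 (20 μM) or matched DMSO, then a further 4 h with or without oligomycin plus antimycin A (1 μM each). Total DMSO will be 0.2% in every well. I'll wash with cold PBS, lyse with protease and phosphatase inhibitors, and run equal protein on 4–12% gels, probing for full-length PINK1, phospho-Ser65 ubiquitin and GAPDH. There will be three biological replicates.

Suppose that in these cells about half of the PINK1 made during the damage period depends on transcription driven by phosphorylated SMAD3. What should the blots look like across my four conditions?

Polarized mitochondria continually clear PINK1, while oligomycin/antimycin lets newly made protein accumulate and phosphorylate ubiquitin. Blocking SMAD3 should remove about half of that supply. Could E-SIS3 toxicity mimic this? It would need to cause extensive death within only five hours, which is unlikely, and washing away detached cells and loading equal protein largely corrects for modest losses.

Expect even GAPDH throughout, with these patterns:

| Condition | Full-length PINK1 (~63 kDa) | Phospho-Ser65 ubiquitin |
|---|---|---|
| DMSO | Faint or absent | Barely detectable |
| E-SIS3 | Faint or absent | Barely detectable |
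| DMSO + damage | Strong | Strong high-molecular-weight smear |
| E-SIS3 + damage | Roughly half as strong | Weaker smear, though not necessarily halved |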